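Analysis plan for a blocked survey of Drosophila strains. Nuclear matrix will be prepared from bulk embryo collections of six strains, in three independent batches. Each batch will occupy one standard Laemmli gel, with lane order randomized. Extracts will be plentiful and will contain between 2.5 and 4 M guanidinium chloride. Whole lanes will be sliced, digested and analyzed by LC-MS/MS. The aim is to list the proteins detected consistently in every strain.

The guanidinium concentration differs among extracts, and unequal salt can distort neighboring lanes whatever their order. We will therefore standardize it at 3 M. A volume V at molarity C will receive V(3 − C)/5 of 8 M stock if below target, or V(C/3 − 1) of water if above. Protein loads will be matched afterward.

We will not desalt the eighteen extracts. Although guanidinium throws dodecyl sulfate out of solution, abundant fly matrix samples support reproducible identification from gel slices, so cleanup would add handling that this endpoint does not require.

Samples will be boiled with a quarter volume of 5× Laemmli buffer. Each gel will run at 80 V until aggregate is present and the tracking dye has entered the stacking layer. The operator will then disconnect the power, flush all wells and renew the compartment buffer before completing electrophoresis.

Because the amount lost with the aggregate is undetermined, nondetection will not count as absence, and abundance comparisons would need separate recovery controls. We will report the proteins identified in all strains and batches.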